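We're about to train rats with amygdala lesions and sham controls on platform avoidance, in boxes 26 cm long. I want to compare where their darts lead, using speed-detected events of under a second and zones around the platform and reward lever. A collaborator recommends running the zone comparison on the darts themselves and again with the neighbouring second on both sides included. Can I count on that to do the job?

Yes, you can count on it to reveal whether your lesion result changes between those windows. Without it, you would know only where the fast frames fall. For darts in this task, even a large group difference at a single goal can cease to be detectable once the neighbouring seconds are included, and fresh differences can show up. Others, such as one in darts touching neither goal, can remain.

Fix your zones and dart list first. Mark each event as platform, lever, both or neither between its onset and offset. Then move the start 1 s earlier and the end 1 s later, and mark it again. Test lesion against sham in the same way for both versions.

Deciding whether a rat really made a trip is a separate job, because a widened event can hold an incomplete journey, a complete one or several movements. For that claim, check the footage for continuous travel from one goal to the other. Put both comparisons in the paper and name the findings that depend on the window.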